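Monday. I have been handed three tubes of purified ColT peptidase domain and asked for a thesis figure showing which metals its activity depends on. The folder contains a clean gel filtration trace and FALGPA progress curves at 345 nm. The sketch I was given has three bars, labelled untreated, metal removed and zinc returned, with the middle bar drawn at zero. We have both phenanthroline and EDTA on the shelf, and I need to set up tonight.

What this domain regains depends on what took its metals away. After EDTA, zinc plus calcium revives it. After a night in phenanthroline, about half the activity is lost for good, whichever metals I supply. So although sparing calcium is tempting, I'll use 10 mM EDTA overnight at 4 °C, with a mock alongside.

Tomorrow I'll desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2. Zinc alone would probably do nothing, so I need eight bars: each preparation with nothing, 10 µM ZnCl₂, 10 mM CaCl₂, or both. After 30 cold minutes, I'll run triplicate FALGPA curves in matching buffers and divide each Vmax by that of the doubly supplemented mock.

That zero in the sketch is unrealistic. I should anticipate real residual activity and about a fourfold climb with both metals. For my lowest baseline, I'll add a ninth bar, stripped enzyme with 1 mM EDTA in the cuvette.

Not every lab sees the same behaviour, so I'll verify rescue on one tube before using the others for independent repeats.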